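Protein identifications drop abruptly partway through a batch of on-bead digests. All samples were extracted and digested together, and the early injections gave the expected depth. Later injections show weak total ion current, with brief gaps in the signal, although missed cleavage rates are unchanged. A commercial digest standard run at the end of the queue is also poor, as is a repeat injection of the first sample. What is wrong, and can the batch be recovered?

The fault is in the LC-MS, and the batch is very likely recoverable. The poor commercial standard and failed repeat injection clear the preparation, while the signal gaps point to unstable spray.

The likeliest cause is a fouled or partly blocked emitter, possibly from bead carryover. Next come an air bubble or leak, then a poor high-voltage contact. Stop the queue, watch the spray, and compare pressure traces from either side of the first bad run. Raised pressure or droplets at the tip call for a new emitter. If pressure stays high without it, replace the blocked trap or column. Low or fluctuating pressure with delayed peaks calls for purging the pumps and remaking leaking fittings. With normal pressure and retention, check the voltage connection and change the emitter anyway. If the spray is steady but infused calibrant is weak, clean the inlet capillary.

Meanwhile, seal and freeze the digests. Before reinjection, put them on a magnet, spin at about 16,000 g for 10 minutes, and transfer the supernatants to fresh vials.

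Once the standard returns to its usual depth, rerun everything from just before the drop, since normalisation cannot restore missing signal. If volume allows, rerun the whole batch in random order so that the repair does not become a batch effect.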